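Vaccine analysts might assume that a preservative has no bearing on an antibody test. However, thimerosal reaches the detection plate and weakens the signal, possibly by damaging the reagents. Because this test reads less signal as more antigen, potency can be overstated.

Likewise, material carried from sheep nasal swabs into purified DNA can block PCR, so that diluting an extract exposes infections otherwise missed. In both tests, something arriving with the target impairs detection.

**Exercise**

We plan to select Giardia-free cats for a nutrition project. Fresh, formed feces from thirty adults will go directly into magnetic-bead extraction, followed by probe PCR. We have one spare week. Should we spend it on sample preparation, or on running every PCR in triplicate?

**Solution**

Crude material is entering a delicate reaction, and anything that dampens that reaction will dampen every repeat. Fecal residues act as the preservative does, although here weaker signal means less target. Infected cats could be enrolled on three matching negatives.

Choose preparation, because direct extraction can leave almost all cat samples inhibitory, even formed ones. In a fume hood, shake 100 mg with 1 mL of 2:1 chloroform:methanol, centrifuge, discard both liquid phases and extract the dried solids. Expect three to four cycles less delay. Confirm that known positives amplify at least as early after washing. Then add control DNA to each reaction, and dilute or repurify any extract that delays it by over one cycle relative to water.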